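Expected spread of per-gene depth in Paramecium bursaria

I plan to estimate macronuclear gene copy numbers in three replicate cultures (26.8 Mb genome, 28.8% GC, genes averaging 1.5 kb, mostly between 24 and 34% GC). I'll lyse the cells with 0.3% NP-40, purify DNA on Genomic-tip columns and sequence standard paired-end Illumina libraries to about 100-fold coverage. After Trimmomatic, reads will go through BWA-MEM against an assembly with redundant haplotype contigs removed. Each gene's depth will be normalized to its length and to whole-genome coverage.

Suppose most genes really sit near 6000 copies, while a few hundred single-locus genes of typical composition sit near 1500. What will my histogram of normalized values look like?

The DNA can be followed from cell to histogram, looking for any step that could blur a fourfold difference. NP-40 releases macronuclear DNA along with some from micronuclei, mitochondria and food bacteria, while walled algal symbionts, if present, mostly stay intact. Micronuclear copies map to the same genes, but even tens of copies would add only a percent or two to 1500. The other DNA mostly fails to map, so it costs reads without changing ratios, provided whole-genome coverage is calculated from reads mapped to the macronuclear assembly. The column loses some material, but should not appreciably discriminate among multi-kilobase molecules.

Library preparation is the likeliest place for selective loss, because PCR can under-represent AT-rich fragments. Across 24 to 34% GC, averaged over 1.5 kb, this might shift depth by roughly 10 to 30%. Erasing or imitating the low class would take a bias approaching fourfold, and those genes have typical composition anyway. Trimming removes reads fairly evenly. At mapping, a leftover haplotype contig could halve a gene's depth, and collapsed paralogues could raise it, but redundant contigs have been removed and the genes of interest are single-locus.

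Counting adds little noise. With 150-base paired reads, a 1.5 kb gene at 100-fold coverage collects roughly 500 fragments, giving about 4 to 5% sampling error. At 25-fold it collects roughly 125, giving about 9%. A few hundred low genes reduce the genome average by only a percent or two.

The histogram should therefore show a large peak near 1, mostly within roughly 0.7 to 1.3, and a small, clearly separated peak near 0.25, mostly within roughly 0.18 to 0.33. The same genes should occupy the lower peak in all three cultures. These values recover the fourfold ratio, although converting them to 6000 and 1500 copies requires an independent absolute calibration.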